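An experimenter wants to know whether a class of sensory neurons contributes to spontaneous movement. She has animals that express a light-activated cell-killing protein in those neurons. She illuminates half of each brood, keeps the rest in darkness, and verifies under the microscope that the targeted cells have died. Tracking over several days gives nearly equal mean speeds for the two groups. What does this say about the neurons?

First compare the dark carriers with background-matched animals that lack the transgene. The need for this follows from what goes into each speed.

Let B be normal speed, T the change from carrying the transgene, L the change from light alone, and A the further change from ablation. Then:

- Dark noncarriers move at B.
- Illuminated noncarriers move at B + L.
- Dark carriers move at B + T.
- Illuminated carriers move at B + T + L + A.

Subtracting one carrier group from the other leaves L + A, and T disappears. Yet if expression has already disabled the neurons, their contribution lies in T, and killing them adds almost nothing. Neither more animals nor verified death recovers it. In C. elegans, miniSOG in touch neurons can impair crawling without illumination.

To separate the terms:

1. Choose revealing conditions. For touch neurons, use hermaphrodites on food, shielded from vibration, stray light, and temperature changes. Start with 30 minutes of settling and 15 of recording.
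2. Track all four groups, plus a mec-4 loss-of-function mutant to show that slowing is detectable.
3. Estimate T as dark carriers minus dark noncarriers, L as illuminated minus dark noncarriers, and A as illuminated minus dark carriers, less L. Calculate confidence intervals that account for plate and day. Use speed, since touch responses can survive in slow worms.
4. If T is clearly negative, a null A cannot show dispensability. The insertion or background might be responsible, so try independent or lower-expression lines. If both carrier groups match noncarriers while the mutant is slow, the null is informative.
5. Confirm by silencing with ACR1 and retinal, comparing 520 nm with 630 nm light. Include no-retinal and no-expression controls, and check that strain's baseline.

Laboratories report mixed results on the dark defect, so measure T in your own line. When T and L are both negligible, the sibling comparison is valid.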